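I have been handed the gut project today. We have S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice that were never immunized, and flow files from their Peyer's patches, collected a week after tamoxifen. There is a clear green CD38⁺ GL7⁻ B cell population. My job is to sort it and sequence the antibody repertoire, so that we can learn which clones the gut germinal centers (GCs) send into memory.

What catches my eye is that green fluorescence is our only evidence of origin. S1pr2-CreERT2 also tags activated cells that turn into memory without entering a GC, and Peyer's patches contain both kinds. After immunization, the direct route can account for around half, even when tamoxifen comes late. I cannot assume that fraction for the gut.

Could I just take switched cells? That would erase the unswitched GC clones from my repertoire. Bait, even if I had one, might favor the cells I want to exclude.

I need division history, so I will breed in Vav-tTA and Col1a1-tetO-H2B-mCherry. Three days before tamoxifen, I will inject 2 mg doxycycline intraperitoneally and begin six days of water containing 1 g/L with 5% sucrose. At the end, I will sort green memory cells that have diluted their mCherry, taking each mouse's GC cells as low and its follicular cells as high.

Experience elsewhere is mixed, and heavy proliferation outside GCs could fool me. I will sequence the bright fraction too and check that it is less mutated.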